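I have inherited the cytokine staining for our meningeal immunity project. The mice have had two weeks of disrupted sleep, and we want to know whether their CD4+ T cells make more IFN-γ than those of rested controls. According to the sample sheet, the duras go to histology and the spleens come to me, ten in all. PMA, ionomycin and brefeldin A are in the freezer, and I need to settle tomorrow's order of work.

If I were measuring cytokines in the duras, I would stimulate them whole and digest later, because their scarce cells reportedly survive stimulation poorly once dissociated. But my samples are spleens, and that advice is specific to dura. The standard suspension method is right here. I will mash each spleen through a strainer, lyse the red cells and give the suspension four hours at 37°C with PMA, ionomycin and brefeldin A. Then I will stain for viability and surface markers, fix, permeabilize and stain for IFN-γ.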